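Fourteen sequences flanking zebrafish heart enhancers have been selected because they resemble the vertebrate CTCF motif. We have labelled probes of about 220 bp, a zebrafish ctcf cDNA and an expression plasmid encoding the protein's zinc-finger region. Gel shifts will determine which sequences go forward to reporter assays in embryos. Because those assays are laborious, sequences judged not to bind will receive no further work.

Before eliminating any sequence, we will compare the finger region with full-length zebrafish CTCF. In Drosophila, the fingers alone can overlook sites that the complete protein binds, so relying on our existing plasmid might cost us good candidates. The evidence is limited and does not establish the same behaviour in vertebrates. Running both constructs will check it for our probes.

Both will be prepared as GST fusions. Bacterial expression works for the complete fly protein, so we will try it first, inspect the product by SDS-PAGE and lower the induction temperature if it breaks down. Inputs will be matched in molar terms, using picomoles = nanograms divided by mass in kDa, since equal weights would supply more molecules of the shorter construct. Each titration will include a validated site, a nonspecific probe and free GST.

A specific shift with the full-length protein will advance a sequence even if the fingers fail. Elimination will require an absence of binding throughout a full-length series in which the validated site shifts. Later binding assays may use the fingers on whichever sites they prove able to bind.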